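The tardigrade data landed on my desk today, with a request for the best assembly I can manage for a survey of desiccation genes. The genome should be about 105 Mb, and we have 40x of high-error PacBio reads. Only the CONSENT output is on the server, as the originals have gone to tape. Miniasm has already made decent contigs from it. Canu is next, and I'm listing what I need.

I need that tape restored, because Canu should correct the originals itself. Feeding it CONSENT output risks contigs over ten times shorter and a third of the genome missing, however well miniasm coped.

With the originals back, I'll also try miniasm first and polishing second, since early correction can hurt its contiguity too.

A toy or simulated test could falsely reassure me or favor the wrong assembler. Real-data evidence is scant, so I'll compare all three full assemblies for contiguity, base accuracy and how near they come to 105 Mb.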